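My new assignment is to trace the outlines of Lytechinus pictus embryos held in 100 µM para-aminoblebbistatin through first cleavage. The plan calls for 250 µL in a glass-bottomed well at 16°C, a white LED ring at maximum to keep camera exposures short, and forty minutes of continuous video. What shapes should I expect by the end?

My first answer is undivided cells, a little elongated or flattened at the equator. But that treats measurement as passive, when this measurement bathes a small volume in strong light for a long time. Any effect that relies on an intact molecule may fade if illumination changes that molecule. Short camera exposures won't help while the lamp stays on between frames.

If the ring light weakens my inhibitor, myosin will pull again, and I'll report deep waists as the shape of an arrested cell.

There is a specific reason to suspect this. Photostable as the drug is said to be, purple urchin embryos can resume cleavage, and even finish it, after 5–7 minutes of intense white fiber-optic light, without washout. The drug is probably inactivated, but the responsible wavelengths are unknown, and both my lamp and my species differ.

So furrows are plausible, and I'll run a pilot. I'll light separate wells for 1, 3, 7 and 40 minutes, monitoring temperature, and compare each with equally warm treated siblings kept dark. Extra furrowing in lit wells would indicate release. Until I know a safe exposure, the culture stays covered, and my outlines will come from quick, dim snapshots of disposable samples.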